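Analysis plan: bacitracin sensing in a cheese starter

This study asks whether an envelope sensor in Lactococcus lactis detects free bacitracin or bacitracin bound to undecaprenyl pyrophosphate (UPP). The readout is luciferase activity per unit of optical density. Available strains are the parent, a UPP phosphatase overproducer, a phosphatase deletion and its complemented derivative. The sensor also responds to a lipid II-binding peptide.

We will test for a shift in half-maximal dose (EC50) that occurs with bacitracin and is absent with the peptide, prioritizing the deletion because it should accumulate UPP. Dimming alone will count as inconclusive, since overproduction can halve output nonspecifically despite normal growth.

Full subinhibitory curves will be scaled individually to 0–100 and fitted to y = 100/(1 + (EC50/dose)^h), where h is the slope. An extra sum-of-squares F test will compare shared and separate EC50s. Because experience elsewhere is mixed, the analyst must check that complementation reverses any shift.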